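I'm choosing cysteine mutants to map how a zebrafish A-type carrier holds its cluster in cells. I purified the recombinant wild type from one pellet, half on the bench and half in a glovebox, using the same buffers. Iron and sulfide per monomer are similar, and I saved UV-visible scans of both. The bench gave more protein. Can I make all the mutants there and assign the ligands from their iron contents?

You could map a site created by oxygen, which can relocate or convert clusters while proteins remain loaded. Overlay your scans first. If they differ, purify anaerobically. If they match, choose whichever recovers more soluble, loaded protein. If only air gives usable material, verify cluster type independently, for example by whole-cell Mössbauer spectroscopy.

Gloveboxes aren't automatically safer: mouse ISCA2 purifies well there, but His-tagged ISCA1 can precipitate, despite keeping nearly full, transferable [2Fe–2S] in air. Labs' results vary, so check your constructs. Keep transfer assays anaerobic regardless.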